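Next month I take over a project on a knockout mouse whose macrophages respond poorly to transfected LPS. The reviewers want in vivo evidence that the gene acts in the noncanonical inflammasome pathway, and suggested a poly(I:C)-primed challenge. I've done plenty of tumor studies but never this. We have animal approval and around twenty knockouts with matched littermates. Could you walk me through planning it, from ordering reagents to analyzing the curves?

I'd pilot the LPS dose first, since potency varies by lot and colony. Even after priming, death at lower doses can require TLR4, so protection wouldn't place your gene in the caspase-11 pathway.

- Order high molecular weight poly(I:C), one lot of ultrapure O111:B4 LPS, pilot wild types, and Casp11 and Tlr4 knockout controls.
- Prime with 10 mg/kg i.p., then give LPS in PBS i.p. seven hours later. Try doses around 25 mg/kg, choosing the lowest that reliably brings Tlr4 knockouts to humane endpoint while Casp11 knockouts retain an advantage.
- Challenge twelve per genotype, sex matched and blinded. Even Casp11 knockouts may mostly succumb, so check power against pilot survival times. Check temperature and clinical score every two hours through the first night, then regularly to 72 hours, using approved endpoints.
- Use your remaining eight for plasma IL-1β, IL-18 and TNF two to four hours after LPS, plus splenic caspase-11. Reduced IL-1β and IL-18 with preserved TNF and caspase-11 argues against defective priming.
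- Compare Kaplan-Meier curves by log-rank test, counting humane euthanasia as an event.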